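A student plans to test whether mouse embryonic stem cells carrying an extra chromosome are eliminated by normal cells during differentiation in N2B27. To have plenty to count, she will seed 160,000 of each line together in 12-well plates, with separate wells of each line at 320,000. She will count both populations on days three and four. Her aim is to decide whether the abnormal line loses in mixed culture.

**1. Which detail would catch a specialist's eye?**

Her only density is high. Crowding protects Bmpr1a−/− cells from elimination by wild-type neighbours in this medium, so dense wells can make a loser look unaffected. The effect isn't established for her line, and laboratories disagree about it, so she should check for it.

**2. What should she do instead?**

She should start at 40,000 cells of each line and compare totals of 40,000, 80,000, 160,000 and 320,000 per well. Every total needs triplicate cocultures and matched monocultures, all fed daily. She then calculates the abnormal line's expansion, final number over seeded number, and divides the coculture value by the monoculture value. A result below one indicates elimination.

**3. Is sparser seeding certain to reveal competition?**

No. It works for Bmpr1a−/− cells and is the first thing to try, but her line might not be a loser. Ratios near one throughout call for checking differentiation, medium and a known loser. If ratios rise with density, she should adopt a lower density that keeps her monocultures healthy.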